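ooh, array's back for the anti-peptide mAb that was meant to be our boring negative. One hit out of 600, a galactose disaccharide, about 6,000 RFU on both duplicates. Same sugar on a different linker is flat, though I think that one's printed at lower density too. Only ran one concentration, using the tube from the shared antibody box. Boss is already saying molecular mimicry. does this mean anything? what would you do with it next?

It doesn't mean much yet, and it's too early for mimicry. Adjacent duplicates share the same well and print solution, so this is really one observation. The flat second linker is suspicious but doesn't settle it, because lower density alone can abolish weak binding.

I'd first suspect damaged antibody. Acid elution or freeze-thawing in plain buffer can give IgG selective-looking glycan binding, even with normal analytical SEC. Next come a trace of anti-glycan antibody in the shared tube, the secondary or a printing artifact, then real but weak binding that depends on density or linker.

Check the raw image and ask the facility whether that spot often lights up. Then run one slide:

- Compare the shared tube with a gently eluted, SEC-purified, never-frozen prep at 1, 10 and 50 µg/mL. An unopened vial could share the damage. If only the shared tube binds, replace it.
- Stress some fresh prep by repeated freeze-thawing and, separately, five minutes at pH 2.5 before neutralizing. If the spot appears, handling explains it.
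- Include secondary alone and an isotype control. Signal there points to the detection reagent or an artifact-prone spot.
- Preincubate the mAb with its peptide at about 100-fold molar excess, alongside a scrambled version. Blocking by only the real peptide implicates the antibody's binding site.

If it survives, test both linkers at matched density by ELISA or SPR, with a linker-only control, and see whether free disaccharide at 10 to 50 mM competes with peptide binding. That would support cross-reactivity, though biological relevance would need evidence on cells or native glycoproteins.

Meanwhile, use another antibody as your negative, frozen in single-use aliquots with 0.2 M trehalose or 1% BSA.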